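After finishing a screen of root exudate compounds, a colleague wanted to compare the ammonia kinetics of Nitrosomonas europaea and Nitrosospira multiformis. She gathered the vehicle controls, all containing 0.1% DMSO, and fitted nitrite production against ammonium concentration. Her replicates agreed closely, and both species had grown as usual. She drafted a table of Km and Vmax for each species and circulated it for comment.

The table should be marked as measured in DMSO and probably low. That much solvent can take around 10% to a third off both apparent constants, even with healthy growth and close replicates. Using the same vehicle for both species does not rescue the comparison, because N. multiformis appears to respond more strongly than N. europaea.

She should rebuild the table from solvent-free measurements. Since not every laboratory sees the same effect, she should also measure it herself. For each species, she needs about four independent washed cultures, each divided into portions with and without 0.1% DMSO. Full curves should reach the plateau under matched pH and temperature and be fitted individually.

Each pair then yields ln(DMSO value/solvent-free value) for Km and for Vmax. Exponentiating mean ± t × SD/√n, with n pairs and the 95% t value, gives an interval for each ratio. Her vehicle controls qualify as a baseline only if both intervals sit inside the error she can accept. The revised table should show solvent-free means, their confidence intervals and, separately, any solvent shift.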